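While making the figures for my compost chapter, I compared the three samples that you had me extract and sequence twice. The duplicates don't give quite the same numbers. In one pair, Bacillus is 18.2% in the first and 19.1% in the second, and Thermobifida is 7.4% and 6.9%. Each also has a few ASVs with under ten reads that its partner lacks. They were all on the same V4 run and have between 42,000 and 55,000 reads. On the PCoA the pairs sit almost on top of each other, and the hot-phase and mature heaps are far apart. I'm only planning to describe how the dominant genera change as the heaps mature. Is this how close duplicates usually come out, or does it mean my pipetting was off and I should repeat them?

Those are good duplicates, and there's no need to repeat them. Differences of a percentage point or so in abundant genera are routine, because no two scoops of compost are identical and extraction and PCR each add a little variation. ASVs with under ten reads are near the detection limit, so they come and go by chance. Nothing here suggests poor pipetting, and your PCoA shows that the change with maturity is far larger than the technical variation.

For the main figures and any statistics, average each pair's proportions or keep one by a consistent rule, so that each sample counts once. Mark the pairs on the PCoA and add a sentence to the chapter saying that three samples were extracted and sequenced twice, giving the largest difference among the dominant genera. Then carry on with the figures.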